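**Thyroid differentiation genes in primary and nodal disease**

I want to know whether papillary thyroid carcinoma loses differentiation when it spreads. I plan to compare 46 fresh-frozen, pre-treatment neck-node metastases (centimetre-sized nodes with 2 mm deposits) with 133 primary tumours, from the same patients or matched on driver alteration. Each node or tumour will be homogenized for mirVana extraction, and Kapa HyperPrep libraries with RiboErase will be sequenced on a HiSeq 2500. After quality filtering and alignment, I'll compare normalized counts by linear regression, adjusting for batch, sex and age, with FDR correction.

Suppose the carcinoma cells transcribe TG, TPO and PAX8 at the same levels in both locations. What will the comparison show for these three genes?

Bulk RNA comparison works well on solid tumour pieces because much of their RNA comes from carcinoma cells. Your nodes lack that property. A 2 mm deposit in a 10 mm node occupies about (2/10)³, or 0.8%, of its volume, and the rest is densely cellular lymphoid tissue expressing little or no TG, TPO or PAX8.

Even allowing for several deposits and more RNA per carcinoma cell, tumour would supply perhaps 1–5% of the RNA, against roughly half or more in a primary. A twofold dilution could already mislead you, and this is roughly ten- to a hundredfold. Library normalization, driver matching and your covariates cannot restore the missing tumour fraction.

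All three genes will therefore appear strongly and almost certainly significantly reduced in metastases, by roughly 3–7 log2 units, with TPO possibly nearing the detection floor. Lymphocyte genes such as PTPRC will rise. It will look like dedifferentiation even though the carcinoma cells are unchanged.

I would microdissect carcinoma from frozen sections at both sites, or measure these transcripts within tumour cells by in situ hybridization. Adjusting for purity afterwards would be unreliable, because purity and site barely separate in this design.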